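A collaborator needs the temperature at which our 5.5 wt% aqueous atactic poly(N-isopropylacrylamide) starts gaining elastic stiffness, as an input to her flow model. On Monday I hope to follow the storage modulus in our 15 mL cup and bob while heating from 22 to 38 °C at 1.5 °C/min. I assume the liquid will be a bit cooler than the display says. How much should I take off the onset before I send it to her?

Take nothing off, and heat at 0.2 °C/min. In a cup and bob, your solution shows its upturn at a lower displayed temperature at 1–2 °C/min than on a slow ramp, so a deduction increases the discrepancy. Experience varies between labs, so spend Monday running duplicates at both 0.2 and 1.5 °C/min, refilling with unused solution every time. Keep 1.5 only if the onsets match within the spread of the duplicates. If they differ in either direction, lower the rate until the onset stays put, and send her that value.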